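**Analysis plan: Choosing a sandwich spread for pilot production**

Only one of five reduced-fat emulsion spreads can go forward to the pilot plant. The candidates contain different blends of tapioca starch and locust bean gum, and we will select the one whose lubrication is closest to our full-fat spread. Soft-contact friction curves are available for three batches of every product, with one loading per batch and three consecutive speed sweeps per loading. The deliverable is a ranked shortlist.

Candidates will receive a separate score for each sweep. We will average friction across batches at matching speed and sweep number, then calculate the mean absolute difference from the corresponding full-fat curve over log-spaced speeds. Ranking will favor the candidate whose worst score is smallest, with batch scatter reported alongside.

The opening sweep must count, because testing progressively breaks down the spread. Heavily thickened candidates may resemble the reference only after being worked. Ranking on later sweeps alone could therefore send a spread that initially lubricates poorly into production.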